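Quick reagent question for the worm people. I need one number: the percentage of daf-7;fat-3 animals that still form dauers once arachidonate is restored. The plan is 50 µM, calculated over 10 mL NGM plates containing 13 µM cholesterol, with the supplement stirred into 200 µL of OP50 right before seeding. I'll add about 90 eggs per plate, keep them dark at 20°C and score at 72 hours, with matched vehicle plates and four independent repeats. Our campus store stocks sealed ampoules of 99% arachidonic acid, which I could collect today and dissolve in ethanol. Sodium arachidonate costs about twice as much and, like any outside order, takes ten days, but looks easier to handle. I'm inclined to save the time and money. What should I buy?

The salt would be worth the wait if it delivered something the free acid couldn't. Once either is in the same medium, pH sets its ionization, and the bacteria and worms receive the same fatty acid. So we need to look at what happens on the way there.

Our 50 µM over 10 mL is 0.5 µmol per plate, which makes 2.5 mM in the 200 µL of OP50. That puts plenty of lipid in the food, but it still has to enter the worm's tissues. Would our controls tell us if it didn't? Vehicle plates account for the ethanol, and four repeats measure scatter, yet a supplement that never arrived would give a high, reproducible dauer percentage that passed both. Showing that the acid and salt are equivalent therefore doesn't show that either works.

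Reasoning takes us no further, and it gives no particular reason to expect failure. It is only from a small amount of experimental evidence that the chemical form is known to matter. Free arachidonic acid added just before seeding can leave daf-7;fat-3 unrescued at our dose, whereas its methyl ester lowers dauer formation. The cause is unproven, and this may not extend to other doses or feeding methods. We should expect the salt to behave like the acid.

So we should order methyl arachidonate despite the wait. We can dissolve it at 100 mM in ethanol, keep aliquots frozen under argon, and add 5 µL to the bacteria for each plate, matching the ethanol in the controls. If dauers stay near the vehicle level, we should measure arachidonate in washed worms before describing it as restored.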